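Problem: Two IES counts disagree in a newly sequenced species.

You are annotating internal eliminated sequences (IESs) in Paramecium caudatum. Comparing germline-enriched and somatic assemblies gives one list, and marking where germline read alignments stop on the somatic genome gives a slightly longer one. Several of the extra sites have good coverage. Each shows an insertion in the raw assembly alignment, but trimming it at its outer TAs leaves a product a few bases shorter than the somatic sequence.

The telling detail is that the product is slightly too short. The missing bases may be a retained spacer plus one TA, lying between two IESs that the aligner has fused. A filter that expects one element per gap throws out both.

Do not relax the exact-match rule, which would admit one wrongly bounded element. Apply the following to all filtered-out insertions and read-only sites, using local reassembly if needed.

1. Identify two adjacent TAs in the somatic junction with a spacer of at least one base. Stop at spacings your aligner already resolves.
2. Locate the same TAs and spacer inside the germline segment to define two deletions.
3. Verify that each is TA-bounded and no shorter than your smallest trusted IES. Their combined length must equal the net insertion, and applying both must recreate the somatic sequence.
4. List two elements, noting any alternative split.

This repair has not been formally evaluated, and AT-rich sequence produces spurious matches. Seek read support across the spacer and outer boundaries, and sequence PCR products for some sites using another DNA preparation.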